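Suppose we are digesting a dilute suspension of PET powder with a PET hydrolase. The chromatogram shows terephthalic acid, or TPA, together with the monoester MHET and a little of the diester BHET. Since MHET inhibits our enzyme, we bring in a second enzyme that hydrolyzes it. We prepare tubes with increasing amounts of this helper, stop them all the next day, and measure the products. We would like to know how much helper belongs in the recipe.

Each measurement arises from two effects that start at different times. Free helper can hinder depolymerization from the outset, even at low doses. Removing MHET pays off only once enough would have accumulated to inhibit. Conversion may therefore fall with dose at 24 hours, while the product gets purer, and peak at an intermediate dose only around 48 hours. Our next-day tubes cannot reveal that reversal.

So hold the hydrolase constant, add helper at molar ratios of 0, 1:6, 1:3, 1:2 and 1:1, and sample at 12, 24, 36 and 48 hours. Keep going if the curves are still approaching each other. For conversion, add the moles of TPA, MHET and BHET, multiply by 192.2 g/mol, and divide by the starting PET mass.

Now divide each conversion by that of the helper-free tube at the same hour. Anything below one means net interference. Pick the dose that wins when you intend to harvest.

Findings differ between laboratories, so confirm your choice with a fresh series, using your own enzymes and solids loading.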